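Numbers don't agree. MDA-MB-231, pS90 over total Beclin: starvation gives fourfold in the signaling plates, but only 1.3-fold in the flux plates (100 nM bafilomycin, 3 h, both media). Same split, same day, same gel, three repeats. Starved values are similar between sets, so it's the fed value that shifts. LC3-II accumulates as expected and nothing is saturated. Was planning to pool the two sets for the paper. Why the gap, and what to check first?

Bafilomycin is probably raising pS90 in your fed cells. S90 responds to stresses besides starvation, and 100 nM for three hours is enough to induce it, probably because blocking the V-ATPase generates reactive oxygen species. That raises your denominator and shrinks the fold change. Normal LC3-II accumulation shows that the drug worked, but not that upstream signaling was spared.

Don't pool the sets, because they are different treatments. Report the fourfold change as the starvation response, use the flux plates for LC3-II, and show their pS90 separately.

First, confirm on your existing blots that pS90 itself rose, rather than total Beclin falling. The other candidate is a difference in DMSO or handling, such as only one fed set receiving fresh medium. To settle it, run fed and starved cells, each with vehicle or bafilomycin, with identical medium changes and harvest timing. If vehicle restores the fourfold response, the drug is responsible. If it doesn't, compare against a no-DMSO well.

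The mechanism is less certain. To test it, pretreat fed cells with 5 mM N-acetylcysteine for 1 hour, then add vehicle or bafilomycin. Loss of the induced band supports an oxidative cause. Keep these wells out of the flux calculation, since antioxidants can alter autophagy. Bafilomycin can also inhibit mTORC1 and activate AMPK, so if the band persists, reprobe your lysates for phospho-S6K T389 and phospho-ULK1 S757, plus phospho-AMPK T172 if you can.

If you need both readouts from the same plates, take pS90 from the vehicle wells. Adding bafilomycin for only the last hour may also lessen the effect, provided LC3-II still accumulates measurably.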